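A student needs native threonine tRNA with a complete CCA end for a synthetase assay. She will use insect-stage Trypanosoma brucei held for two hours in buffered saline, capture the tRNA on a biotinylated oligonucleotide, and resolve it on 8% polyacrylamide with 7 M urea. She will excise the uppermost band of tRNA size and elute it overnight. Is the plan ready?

The choice of slice relies on position to distinguish molecules of nearly equal length. Mobility also depends on shape, and a denaturant may leave enough structure to outweigh a few residues.

Here, starvation removes the CCA tail from much of the tRNA, so two forms will be captured. The student would collect the one that cannot accept threonine, and might blame her enzyme.

On this gel, tailless T. brucei threonine tRNA runs above the intact form despite being three nucleotides shorter, possibly because it folds differently. The plan therefore needs a test of the 3′ ends. She should elute the two bands separately, deacylate a portion of each, and ligate an adapter using a splint that requires complete CCA. Only intact tRNA should shift. She should keep the fraction that does, which she can expect to be the lower one.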